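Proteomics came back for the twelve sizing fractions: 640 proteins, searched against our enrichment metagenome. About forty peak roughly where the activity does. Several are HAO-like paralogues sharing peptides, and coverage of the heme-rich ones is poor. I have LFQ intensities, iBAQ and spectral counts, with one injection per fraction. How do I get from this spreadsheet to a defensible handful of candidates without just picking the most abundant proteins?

Rank by how closely each elution profile matches activity, using abundance only as a plausibility check.

1. Remove contaminants and decoys, and favour proteins with two unique peptides and detection in adjacent fractions. Keep sparsely covered heme proteins on a separate list.
2. Scale each profile to its own maximum. LFQ normalisation can distort fractionation data, so use unnormalised iBAQ, corrected to equal fraction volumes, with spectral counts as a cross-check.
3. Correlate each profile with activity per mL across all twelve fractions, then inspect the plots. Demote proteins that are plentiful in inactive fractions. Repeat with each fraction omitted, since single injections make small ranking differences unreliable.
4. Rebuild the HAO-like profiles from unique peptides, reporting inseparable paralogues as one group.
5. Reconsider the heme-rich list. Standard searches miss peptides with covalently attached heme, so iBAQ underestimates these proteins. Compare activity with absorbance at 410 nm and a heme-stained gel.
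6. Choose about five using profile fit first, then cofactor motifs, gene neighbours, localisation and plausible oligomer size. Record your criteria before looking at protein names.

Reinject the peak and its shoulders to confirm the ranking. The strongest follow-up is ion exchange of the active pool, with assays and proteomics across those fractions, because few bystanders will follow activity through both separations.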